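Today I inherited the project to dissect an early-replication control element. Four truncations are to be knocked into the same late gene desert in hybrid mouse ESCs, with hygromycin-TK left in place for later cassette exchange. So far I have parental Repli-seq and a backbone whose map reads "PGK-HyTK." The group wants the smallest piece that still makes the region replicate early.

First I need to know whose PGK that is. I will sequence it, and if it is mouse, I will replace it with human. My instinct says a mouse housekeeping promoter should be harmless in mouse cells, but it can advance a late domain even through a transcript as short as HyTK. All four truncations could then look active, and I would pick the smallest for no good reason. Human PGK still gives resistance and usually leaves timing alone.

That only holds for short transcripts, so I will keep the polyA signal and check that no long gene lies downstream.

I also need a fifth line carrying just the cassette, because the promoter ranking has little direct support across sites. My score will be the edited-minus-unedited difference in log2(early/late), corrected by subtracting the parental difference, per 50-kb bin and over the domain. The fifth line should sit at zero within biological replicate variation.

Finally, I want allele-resolved nascent RNA from every line. Any truncation that raises cassette transcription gets retested without the cassette before I call it sufficient.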